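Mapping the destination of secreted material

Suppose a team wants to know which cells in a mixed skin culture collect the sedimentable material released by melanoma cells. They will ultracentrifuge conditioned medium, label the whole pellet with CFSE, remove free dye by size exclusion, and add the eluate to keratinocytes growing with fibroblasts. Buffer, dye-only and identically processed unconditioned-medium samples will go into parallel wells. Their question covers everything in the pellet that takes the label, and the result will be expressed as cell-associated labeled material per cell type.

The appropriate reading is fluorescence above the three controls. Buffer accounts for autofluorescence, dye alone for carryover through the column, and unconditioned medium for particles supplied by the medium itself.

More is required when the fluorescence is to be attributed specifically to vesicles. Ultracentrifuged vesicles from 231-Br breast cancer cells, briefly exposed to 1% Triton X-100 before CFSE labeling and size exclusion, still produce puncta on cells with no clear loss of signal. Surviving vesicles could be responsible, as could labeled protein aggregates. Anyone using such a sample as a blank must first confirm that its labeled particles are gone.

This team, however, is following the whole pellet. A labeled aggregate on a fibroblast counts toward the question just as a vesicle does, and no detergent blank enters the calculation.

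Dose equal volumes into replicate wells, identify each cell type with a marker, and image at fixed settings. Compare each type with the same type in the control wells, and report the excess as cell-associated CFSE-labeled material, as planned.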